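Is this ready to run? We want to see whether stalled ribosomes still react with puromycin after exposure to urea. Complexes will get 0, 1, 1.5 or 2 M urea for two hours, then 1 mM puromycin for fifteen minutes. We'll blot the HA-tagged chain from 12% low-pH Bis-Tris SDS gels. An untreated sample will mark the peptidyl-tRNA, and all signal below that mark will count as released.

Your scoring rule lets a reference with one history define the starting material in samples with another. If pretreatment itself alters migration, as it can even on a denaturing gel, unreacted material crosses the boundary and is counted as product.

For you, product means anything running faster, and peptidyl-tRNA can run faster merely from having been in intermediate concentrations of urea. You would overestimate release, and might conclude that urea preserves or even stimulates the reaction in ribosomes that did nothing. Why the band moves is unknown. It has been characterised with one nascent protein, so the size of any shift in yours needs measuring.

Make two additions before starting. Include a sample without puromycin at every urea concentration, to show where unreacted material lies. Then digest a portion of each with RNase A after the incubation. The shift depends on attached tRNA, so these portions should run evenly and mark the free chain, showing that the protein hasn't been clipped.

Count as released only the band at that free-chain position, and count the lowered peptidyl-tRNA as unreacted, boxing it separately in each lane. Calculate free/(free + tRNA-bound), and subtract the value for the matching sample without puromycin.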